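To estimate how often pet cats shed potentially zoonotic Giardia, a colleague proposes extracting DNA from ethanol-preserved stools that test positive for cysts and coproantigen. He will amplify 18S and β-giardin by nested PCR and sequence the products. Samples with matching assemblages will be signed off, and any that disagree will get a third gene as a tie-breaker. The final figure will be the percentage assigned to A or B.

The sign-off rule needs to change. Cats that read as clean F at both 18S and β-giardin can read as B at glutamate dehydrogenase (GDH), probably because the assays differ in which assemblages they amplify best. His rule would close those cases before B had been found. The revised procedure is as follows.

He should keep 18S first, checking that the amplicon spans the 5′ sites that identify F. It amplifies from roughly nine-tenths of such stools, although it can overlook half the B that three loci reveal.

He should then run both β-giardin and GDH on every extract. β-giardin is a weak safeguard, as it can miss around three in four A and B detections, frequently by yielding nothing. GDH works in only about a fifth of cats, but those successes include B found nowhere else. These rates belong to particular protocols and are only a planning guide.

The tie-breaker should go as well, since two F reads do not cancel a B read. A discordant cat may harbour coexisting assemblages or recombinants. One workable approach is to list every assemblage obtained, after repeating conflicts with blanks to look for contamination.

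Before he relies on negatives, each assay needs replicate runs on B DNA alone and on B combined with F, across several ratios and dilutions in faecal extract, with blanks included. Dependable recovery justifies "no B detected" as far as the lowest ratio tested. For systematic losses he could try another assay, and for sporadic ones more replicates, holding the affected samples as undetermined in the meantime.

Finally, his percentage must be labelled a lower bound, with the successful loci shown for each sample. Neither a failed reaction nor a readable GDH sequence clears a cat of B. Approve the proposal once it specifies three loci for every sample.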